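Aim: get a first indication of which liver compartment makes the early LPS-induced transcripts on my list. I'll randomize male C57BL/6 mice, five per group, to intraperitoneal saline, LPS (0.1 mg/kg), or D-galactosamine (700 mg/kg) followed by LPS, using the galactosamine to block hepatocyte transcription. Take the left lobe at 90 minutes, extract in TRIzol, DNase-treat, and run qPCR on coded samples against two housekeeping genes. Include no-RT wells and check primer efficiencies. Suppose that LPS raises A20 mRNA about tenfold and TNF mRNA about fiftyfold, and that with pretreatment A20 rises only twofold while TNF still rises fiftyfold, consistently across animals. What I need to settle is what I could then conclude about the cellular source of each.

I first ask why galactosamine should distinguish the compartments. Hepatocytes metabolize it rapidly, trapping uridine nucleotides and starving transcription of UTP, while Kupffer cells and other nonparenchymal cells are largely spared. An induced transcript that disappears with pretreatment therefore points to hepatocytes.

Could the lost A20 simply reflect dying cells? This combination does cause TNF-driven hepatocyte apoptosis, but substantial death usually takes roughly five to eight hours. To remove most of the A20 response, injury would have to be extensive by 90 minutes, which is very unlikely. The intact TNF response also argues against general RNA degradation or failed LPS delivery.

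I also wonder whether blocking transcription shifts the housekeeping genes. Typical reference mRNAs last many hours, so with a short pretreatment they should move little. A fall would inflate both normalized targets, so it could not explain the selective loss of A20. Stable raw Ct values at equal RNA input would confirm this.

I would conclude that the early A20 induction comes mainly from hepatocytes, and that TNF comes mainly from nonparenchymal cells, most likely Kupffer cells, although this design cannot separate them from endothelium or recruited leukocytes. The A20 increase above baseline falls from nine units to one, so roughly 90% is galactosamine-sensitive, with the remainder reflecting other cells or an incomplete block. Hepatocytes could be responding either to LPS itself or to cytokines such as TNF. That is a sound first indication, which cell fractionation or in situ hybridization could later confirm.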